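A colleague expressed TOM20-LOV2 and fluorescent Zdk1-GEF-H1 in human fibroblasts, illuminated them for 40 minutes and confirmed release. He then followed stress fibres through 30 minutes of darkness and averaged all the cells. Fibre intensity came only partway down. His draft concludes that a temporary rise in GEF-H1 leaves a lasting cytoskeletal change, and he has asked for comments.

The draft has not shown that the rise was temporary. Despite rapid LOV2 reversion, this aggregation-prone anchor can leave GEF-H1 free. He should divide each cell's dark-phase drop in bleach-corrected cytosolic fluorescence by its light-phase gain, keep cells near one with visible mitochondrial return, and reassess their fibres, stating how many were rejected. If few remain, he should add moxBFP, with coiled-coil linkers on both sides, between TOM20 and LOV2. Its benefit is unquantified and around half the cells may still fail, so he should double his sample and keep checking each cell.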